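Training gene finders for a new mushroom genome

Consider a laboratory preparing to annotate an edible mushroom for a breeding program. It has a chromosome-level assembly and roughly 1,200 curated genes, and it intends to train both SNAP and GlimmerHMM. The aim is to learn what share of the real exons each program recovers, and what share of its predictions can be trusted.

The customary procedure is to export the training genes once, with a fixed margin of flanking DNA, and give them to both programs. This looks fair, but the same margin can suit one program and impair another.

In Toxoplasma gondii, with 500 to 1,000 training genes, widening each flank from 250 to 1,000 bases takes up to about ten percentage points off SNAP's exon sensitivity and specificity. That can erase the benefit of a fourfold larger training set. GlimmerHMM's exon scores stay nearly level, and the appropriate settings there are 250 bases for SNAP and 1,000 for GlimmerHMM. Long flanks might distort SNAP's model of intergenic DNA, or export errors might cause genes to be mislabeled or rejected, but neither idea has been tested.

A mushroom may favor different lengths, so determine them directly.

1. Reserve one chromosome for evaluation. Draw three training samples, of perhaps 700 genes each, from the other chromosomes.
2. Export every sample with 250, 500 and 1,000 bases on each side, keeping the genes identical across lengths.
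3. Correct wrong coordinates and repair rejected genes. A fault common to all the exports can conceal a real difference.
4. Train both programs on every export, giving eighteen models.
5. Predict on the reserved chromosome and score within its curated genes. An exon is correct only if both ends match. Divide correct exons by real exons for sensitivity, and by predicted exons for specificity. Do not substitute whole-gene accuracy, which can stay almost unchanged while SNAP loses exons.
6. For each program separately, compare the differences between lengths with the variation among the three samples.

This comparison selects a setting without explaining why it works. Where one length leads by more than the sample variation, adopt it for that program. Where none does, retain the laboratory's usual length.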